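Neutron reflection is used to work out the layering of films on water. You prepare versions with different hydrogen isotopes and fit one structure to them all. Yet material hanging beneath the surface can be substantial in two versions and undetectable in a third, possibly because deuterium shifts its assembly.

Demand that layer in every sample and you risk distorting the rest of the model. The general difficulty is that asking how thick something is presupposes that it is there.

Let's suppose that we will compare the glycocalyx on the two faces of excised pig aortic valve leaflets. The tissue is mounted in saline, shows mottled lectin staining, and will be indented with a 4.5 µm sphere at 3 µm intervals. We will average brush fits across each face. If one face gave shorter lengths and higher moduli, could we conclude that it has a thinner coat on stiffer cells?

We, too, would be requiring a layer everywhere, and a fit obliged to supply one will build it out of something else. Our indentation sites correspond to the isotopic samples, and the coat to the layer that is sometimes missing. The films can't tell us the direction of the error, but mouse arteries can: their bare patches return false short brushes and high moduli. For valves that remains a suspicion, but both of our findings could come from one face simply having more gaps.

The chemist can let coverage vary between known samples. We must first discover which sites are which. So cluster hundreds of curves with a two-component Gaussian mixture on log length and log deep modulus. Real classes should form patches, and partial hyaluronidase digestion should transfer sites into the short, stiff class while the centres stay similar. If that holds, report coverage for each face, and take length only from covered sites. Call the coat thinner only if those lengths are shorter, and the cells stiffer only if moduli are higher within a class.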